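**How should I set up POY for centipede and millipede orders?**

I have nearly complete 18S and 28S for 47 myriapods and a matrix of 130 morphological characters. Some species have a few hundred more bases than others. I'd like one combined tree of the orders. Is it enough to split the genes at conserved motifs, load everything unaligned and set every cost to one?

Ribosomal RNA conserves its folding better than its sequence, so structure identifies many homologous positions without any tree. Your setup discards that information, letting POY shuffle nucleotides toward the morphological tree and conceal disagreement. Equal costs won't prevent this.

Match your sequences to arthropod structure models, checking pairings for compensatory changes. Read everything confidently aligned across all taxa with the prealigned option, keeping gaps as a fifth state. Let POY align only the uncertain loops and stems, as individual fragments. Extra bases belonging to different helices need different fragments. Then search with morphology at weight one.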